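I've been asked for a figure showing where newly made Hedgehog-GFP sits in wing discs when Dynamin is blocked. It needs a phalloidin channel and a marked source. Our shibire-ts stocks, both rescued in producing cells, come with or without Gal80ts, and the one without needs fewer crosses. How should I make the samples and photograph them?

The figure is about new material, yet the label marks molecules of every age. Stop clearance in a system that has been running for days, and the resulting deposit may reflect relocated leftovers, or simply a heavy load.

Without Gal80ts, my discs would hold a whole gradient before the block began. I could end up captioning its remains as the destination of fresh Hedgehog.

Whichever explanation holds, history is known to change this picture. Constitutive expression gives basal membrane accumulation, while induction at the start of the block gives apically biased puncta without it. So I'll do the extra crosses, rear at 18°C, and start expression and the block together with eight hours at 32°C. Uninduced, unblocked and constitutive discs will be my controls. I'll scan the full depth, including the lumen, in 0.5 µm steps, then pick the figure's planes from XZ views.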